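Dear student,

Smooth muscle actin flags activated fibroblasts in injured mammalian hearts. In surgically injured zebrafish hearts whose regeneration is blocked by a metalloproteinase inhibitor, however, the extra actin-positive cells lack a fibroblast reporter. Fibroblasts get credit for other cells' behaviour.

Likewise, a supposedly neuronal promoter delivered into the newborn gerbil ear can label most inner hair cells, possibly because the dose is high. Thin sections contain so few of these sensory cells that expression still looks neuronal.

Both labels seem exclusive until someone examines other cells in a new setting. Now consider your project.

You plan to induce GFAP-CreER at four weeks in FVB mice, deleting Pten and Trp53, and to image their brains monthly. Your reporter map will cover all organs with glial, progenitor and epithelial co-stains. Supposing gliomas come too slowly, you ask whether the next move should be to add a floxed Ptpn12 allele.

You too would be trusting a label beyond what was checked. GFAP is your actin, and your panel, like those thin sections, leaves a population unexamined: endothelium. You could lose mice to vascular tumours before gaining any gliomas.

One GFAP-CreER line recombines in a few skin endothelial cells. They form no lesions after Pten/Trp53 deletion, but adding Ptpn12 loss makes angiosarcoma almost universal. So first induce reporter mice on your regimen, keeping uninduced controls, and add CD31 throughout. Starting with head, paw and perianal skin, go vessel by vessel, and record the labelled fraction among roughly 3,000 endothelial cells per site.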